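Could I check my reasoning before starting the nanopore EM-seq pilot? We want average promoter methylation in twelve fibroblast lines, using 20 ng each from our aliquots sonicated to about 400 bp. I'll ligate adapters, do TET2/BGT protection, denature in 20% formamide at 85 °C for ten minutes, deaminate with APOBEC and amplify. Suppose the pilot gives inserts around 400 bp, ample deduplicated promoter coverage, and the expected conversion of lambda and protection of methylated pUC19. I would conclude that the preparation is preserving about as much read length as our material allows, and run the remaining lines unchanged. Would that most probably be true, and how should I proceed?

Am I comparing the same kind of length before and after preparation? The starting figure describes sonicated DNA. The final figure describes inserts, so adapters are not padding it. An electrophoresis trace weights fragments by mass, while sequencing counts molecules. That would tend to make the reads look shorter, so it is unlikely to conceal serious damage.

Could hot formamide be breaking the DNA? Heat can cause some strand damage, and PCR favours shorter molecules. Both would concern me with inputs many kilobases long. But these fragments start at about 400 bp and finish there. Gentler denaturation cannot restore length that sonication has already removed.

Could the reads be a small surviving fraction that merely looks intact? With 20 ng, that is worth asking. Yet heavy loss should leave many duplicates and thin unique coverage. Ample deduplicated promoter coverage argues against it, and also against serious dropout of the GC-rich regions you need.

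Are lambda and pUC19 fair stand-ins for fibroblast DNA? They are imperfect, because very GC-rich promoters can be harder to denature. Still, short fragments heated in formamide are ordinary EM-seq conditions. The two controls show that deamination and protection both worked. I see nothing here that calls for a different treatment, provided the other aliquots resemble the pilot, as you describe.

Would longer reads change the answer you want? They would help with phasing or linking distant sites. Average promoter methylation needs neither.

Your conclusion is very probably true for these sonicated aliquots. The input is setting the read length, and I would run the remaining lines unchanged.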